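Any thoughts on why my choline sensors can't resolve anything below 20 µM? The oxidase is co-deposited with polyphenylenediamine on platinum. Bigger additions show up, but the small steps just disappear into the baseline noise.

My best bet is too little active enzyme. Choline oxidase has a much lower specific activity than glucose oxidase, and a thin polyphenylenediamine film traps very little of it. Electrical or stirring noise comes next, followed by poor peroxide response at the platinum.

To separate these, add 2 µM hydrogen peroxide steps at +0.7 V versus Ag/AgCl and compare the slope with that for fresh choline. Clear peroxide steps with a choline slope only a few percent as large point to the enzyme. If peroxide also disappears into the noise, compare the baseline and slope with those of an older, working sensor or bare platinum.

For low loading, check your monomer concentration. With glucose oxidase, dilute o-phenylenediamine (around 10 mM) can seal well yet trap little active enzyme. This varies between labs and may not hold for choline oxidase, so if your bath is dilute, compare its choline slope with a batch made at 300 mM.

Otherwise, I would deposit the polymer first and add the enzyme on top. Try 100 to 300 mM o-phenylenediamine in deoxygenated PBS at +0.7 V for 15 minutes. Rinse, then apply three to five thin coats of roughly 0.2 U/µL choline oxidase with 1% BSA and 0.125% glutaraldehyde, mixed just before use, drying for a few minutes between coats. Cure for an hour at room temperature and refrigerate for a day or two. Extra coats slow the response, so stop when the slope levels off. Detection around 1 µM is a reasonable target.

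For noise, switch off the stirrer briefly. If the trace settles, stir more slowly or read after mixing. Otherwise, use a grounded Faraday cage, check the reference junction for bubbles, and filter at about 1 Hz. Let the baseline settle for at least an hour before calibrating.

If the peroxide response is weak, polish or clean the platinum before coating and check the reference against a good one. A larger electrode is the fallback if amplifier noise still dominates.

Calibrate in air-saturated buffer at pH 7.4 to 8, since the enzyme needs oxygen and loses activity in acid. Keep the choline chloride desiccated too, because absorbed water makes your standards weaker than you think.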